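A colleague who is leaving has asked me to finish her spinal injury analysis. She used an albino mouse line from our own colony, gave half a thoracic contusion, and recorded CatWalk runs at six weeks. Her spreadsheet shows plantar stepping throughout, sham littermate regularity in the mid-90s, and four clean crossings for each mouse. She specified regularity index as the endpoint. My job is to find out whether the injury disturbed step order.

I don't know this line, so what matters is how it walks uninjured. Some mice, notably A/J, manage only about 50% regularity when healthy. A mild lesion can be lost in that disorder, and I would then look to time spent on particular paw combinations, especially girdle support.

Here the sham littermates are in the mid-90s. Their step order is intact and has plenty of room to deteriorate, so I have no reason to replace her endpoint.

I'll spot-check the paw labels, then calculate each run's index as 400 times the number of normal step patterns divided by the number of paw placements. The four runs become one mean per mouse. I'll compare injured animals with their sham littermates using a two-sided test, choosing a permutation test if the scores bunch near 100%. I'll also see whether speed explains any gap.

If regularity is lower after injury, I can report disturbed step order. If it isn't, I'll give the estimate and its uncertainty, keeping my conclusion to step order alone.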